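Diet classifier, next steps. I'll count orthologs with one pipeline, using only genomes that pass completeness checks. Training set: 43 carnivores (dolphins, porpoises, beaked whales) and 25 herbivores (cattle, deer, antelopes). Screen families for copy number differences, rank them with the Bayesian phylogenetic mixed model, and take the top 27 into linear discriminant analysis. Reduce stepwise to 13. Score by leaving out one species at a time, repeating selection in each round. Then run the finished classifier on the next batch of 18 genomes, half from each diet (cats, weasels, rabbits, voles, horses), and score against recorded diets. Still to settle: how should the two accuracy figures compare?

Let me count how much independent information about diet I have. There are 68 species, but every carnivore is a toothed whale and every herbivore is a ruminant. That amounts to one evolutionary contrast, from which I am choosing 13 predictors. The lineages separated roughly 55 million years ago, and among many thousands of families, plausibly hundreds differ through aquatic life, sensory loss, rumination or drift. Any general dietary markers must compete with all of those, and they look identical in this training set.

Can the phylogenetic model rescue me? It can discount differences expected from ancestry, but diet changes along the same branch that separates the clades. It may widen the intervals, yet ranking will still give me a top 27. A common pipeline and completeness checks don't help, because these lineage differences are real.

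Leaving out one species leaves either 42 other whales or 24 other ruminants in training. Recognising the clade is enough to get the answer right. Repeating selection in each round prevents selection leakage, but preserves this confounding, so the score should saturate near its ceiling.

The new batch removes that shortcut. Cats and weasels aren't whales, and rabbits, voles and horses aren't ruminants. If the classifier relies on whale gene losses, such as olfactory receptors, it will call nearly all of them herbivores. If it relies on ruminant expansions, it may call nearly all of them carnivores. Either gives about nine correct out of 18. Some true dietary signal might transfer, but nothing in training favours it.

I expect leave-one-out accuracy near 100% and new-batch accuracy much lower, probably around the 50% chance level. The first figure measures separation of whales from ruminants. To learn diet, I need several independent carnivorous and herbivorous lineages in training, with whole clades held out for validation.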